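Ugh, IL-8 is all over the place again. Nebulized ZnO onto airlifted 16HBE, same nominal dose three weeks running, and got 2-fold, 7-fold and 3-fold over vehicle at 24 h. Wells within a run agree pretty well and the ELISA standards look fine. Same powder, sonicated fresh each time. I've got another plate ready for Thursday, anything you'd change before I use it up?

I'd measure the deposited dose on Thursday. With wells agreeing within runs, my best bet is that dispersion or nebulizer output varies between them, and ZnO has a steep dose response. Use a quartz microbalance, or collect on spare inserts for zinc analysis. Fix the sonication energy, volume and delay before spraying, and avoid phosphate buffer, which transforms ZnO.

First, though, look at your raw pg/mL values. If the vehicle wells moved while the treated ones held steady, it's a baseline problem, so standardize passage, days at air interface and the last medium change.

Add a TNF-alpha control at about 10 ng/mL to track responsiveness, and measure LDH, since dying cells can make less IL-8. If you can't measure deposition by Thursday, freeze the collection samples for later.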